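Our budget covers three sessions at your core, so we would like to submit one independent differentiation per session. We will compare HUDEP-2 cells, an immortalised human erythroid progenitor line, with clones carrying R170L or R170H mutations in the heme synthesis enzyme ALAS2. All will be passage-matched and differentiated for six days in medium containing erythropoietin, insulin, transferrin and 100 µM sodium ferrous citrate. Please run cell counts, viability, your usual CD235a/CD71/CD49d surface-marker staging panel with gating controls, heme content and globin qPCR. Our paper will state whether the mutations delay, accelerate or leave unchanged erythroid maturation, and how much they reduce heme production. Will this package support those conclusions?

ALAS2 catalyses the first step in making the porphyrin that receives iron, so what happens in these mutants over six iron-rich days? Iron keeps arriving from transferrin and ferrous citrate while less is used for heme. The cells will respond to that imbalance, and this makes me pause over CD71, which is the transferrin receptor.

Could CD71 move independently of maturation? When cytosolic iron rises, iron regulatory proteins release the receptor's messenger RNA, which then decays. CD71 falls, and the panel reads that as greater maturity. If iron instead becomes trapped in mitochondria, the cytosol may sense shortage and keep CD71 high, suggesting delay. I cannot confidently predict the direction, but either could change the paper's conclusion. Gating controls would not help, because the staining difference would be real.

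Would the other measurements settle it? CD235a is already substantially expressed in HUDEP-2 cells and separates later stages poorly. CD49d helps, but it falls late, and disagreement with CD71 would leave the answer ambiguous. Globin RNA is also compromised, because low heme lets BACH1 repress globin transcription. I need a measure such as nuclear condensation that is less directly tied to iron and heme.

Might dying mutants leave a misleading set of survivors? Possibly, but counts and viability should expose substantial loss. Is one differentiation per session a problem? No, since every genotype shares each session and can be compared within it. Heme per cell should therefore be measurable, although interpreting a deficit depends on knowing whether the stages match.

I think the package will support the heme measurement, but there is a substantial risk that it will misclassify maturation. I would add one thing to all three sessions: day-six cytospins stained with May-Grünwald-Giemsa and scored blind. Stage them by cell size, nuclear size and chromatin condensation, since cytoplasmic colour depends on haemoglobin, and let those counts anchor the maturation claim.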